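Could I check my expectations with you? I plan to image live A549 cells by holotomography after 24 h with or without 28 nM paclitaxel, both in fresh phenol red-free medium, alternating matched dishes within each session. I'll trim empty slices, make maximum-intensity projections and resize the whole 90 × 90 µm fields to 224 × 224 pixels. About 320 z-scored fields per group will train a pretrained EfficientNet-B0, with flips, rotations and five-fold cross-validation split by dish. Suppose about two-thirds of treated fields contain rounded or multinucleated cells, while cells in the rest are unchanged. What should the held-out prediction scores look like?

The network only sees what is in each field, so an unchanged treated field should score like a control. Matched medium, alternating dishes and splitting by dish leave it little else to exploit. Could resizing erase the phenotype? You'll have about 0.4 µm per pixel, so a nucleus still spans roughly 25 to 40 pixels, which is ample for seeing rounding and multinucleation.

That leaves about 213 visibly affected fields, and 107 treated fields that resemble the 320 controls. Among normal-looking fields, a quarter therefore carry the treated label, and a well-calibrated model should give them all a treatment probability near 0.25. A few controls with rounded mitotic cells may score higher, and overfitting could broaden the spread.

I'd expect one low cluster for controls, at roughly 0.25, and two clusters for treated fields, with two-thirds near 1 and one-third overlapping the controls. At a 0.5 threshold, that means roughly 67% sensitivity, high specificity and accuracy a little above 80%, with an AUC around 0.83.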